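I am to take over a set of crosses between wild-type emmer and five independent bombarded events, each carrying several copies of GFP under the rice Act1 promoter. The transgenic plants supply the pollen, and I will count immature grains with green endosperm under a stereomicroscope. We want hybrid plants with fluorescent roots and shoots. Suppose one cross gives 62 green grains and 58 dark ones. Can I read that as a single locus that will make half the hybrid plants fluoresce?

Writing down "half the plants will express" would claim a result for tissues I have not looked at. A 1:1 split in this cross, like 3:1 after selfing, is consistent with one locus expressing in endosperm. In bombarded, mostly multicopy Act1-GFP emmer, green endosperm usually goes with a green seedling, but some such grains give dark seedlings, and an occasional event gives nothing else. Nobody knows why. That knowledge comes from first-generation progeny of one cultivar, so I cannot borrow a failure rate for my crosses.

Here is what I need to do.

1. I will keep all five events and handle their grains separately.
2. From each cross I will take about 30 green grains and several dark ones, with wild-type grains as controls. The dark ones may reveal the less common case of an expressing embryo beside dark endosperm.
3. At 20–25 days after anthesis I will isolate the embryos and germinate them in sterile culture, noting each one's endosperm score.
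4. About a week later I will score roots and shoots against the controls. Thirty fluorescent seedlings from 30 green grains would put the failure rate below about 10% at 95% confidence.
5. If I need to explain dark seedlings, I will use PCR to see whether the transgene is present and RT-PCR to see whether it is silent or weakly expressed.

The ratio does not tell me how many insertions are present, either. That would take a Southern blot.

A week is little compared with a generation spent on a hybrid that never expresses. Where every tested green grain gives a green seedling, I will sort the rest on endosperm with spot checks. Where a few fail, I will pick plants by their own fluorescence. Where most fail, I will move to another event, however neat the 62 to 58 looks.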